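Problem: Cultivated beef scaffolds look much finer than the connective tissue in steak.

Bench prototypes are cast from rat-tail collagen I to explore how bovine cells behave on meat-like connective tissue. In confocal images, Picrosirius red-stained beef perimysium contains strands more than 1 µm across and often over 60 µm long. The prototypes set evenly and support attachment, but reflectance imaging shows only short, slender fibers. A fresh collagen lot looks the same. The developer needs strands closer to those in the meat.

Cause: Collagen assembling in plain buffer naturally forms a very fine network. Setting it at 4 °C coarsens it, but less effectively than heavy crowding with polyethylene glycol (PEG).

Remedy: Use 8 kDa PEG at 100% fractional volume occupancy. The final concentration in mg/mL is occupancy × M / (2.52 × R³). Entering an occupancy of 1, a molar mass of 8000 g/mol and an assumed hydrodynamic radius of 2.5 nm gives roughly 200 mg/mL. Prepare double that in PBS and combine it with an equal volume of collagen at 2.25 mg/mL and pH 7.5. After an hour at 37 °C, rinse twice in PBS.

If strands are too large: Move to 35–300 kDa PEG, recalculating the dose to keep occupancy constant. Longer chains yield shorter, thinner fibers, perhaps through increased viscosity, although these remain coarser than uncrowded ones.

Verification: Support is limited to a single laboratory's rat-tail system, and the dose is sensitive to the radius. Try neighboring concentrations and run the same ridge detection on scaffold and meat. Check stiffness separately, since bundling can raise it severalfold.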